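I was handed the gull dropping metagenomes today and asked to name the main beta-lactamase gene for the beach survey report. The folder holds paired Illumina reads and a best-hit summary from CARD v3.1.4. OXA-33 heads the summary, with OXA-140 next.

I could copy the first row, or write OXA-1 since that is the family, but neither choice checks what those references are. At 768 and 705 bp, they look short. Both are exact stretches of the 831 bp OXA-4, so their ranking may only reflect how ties were settled.

I'll align the whole family to verify which complete alleles contain them, then combine their reads. After that I'll assemble each sample and check the entire gene at the positions separating OXA-4 from its neighbours. Meanwhile, I'll write "OXA-1 family, most likely OXA-4" and list both original labels.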